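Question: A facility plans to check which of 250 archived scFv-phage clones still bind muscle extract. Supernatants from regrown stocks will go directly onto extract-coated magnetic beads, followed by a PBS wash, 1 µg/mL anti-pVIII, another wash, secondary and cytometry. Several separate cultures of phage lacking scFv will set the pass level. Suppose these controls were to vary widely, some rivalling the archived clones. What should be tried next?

Model answer: Independently grown samples are entering the assay without adjustment, and the label recognises the carrier instead of the activity being tested. A little of almost any carrier lodges on surfaces, and the more there is, the more lodges. Negatives can therefore disagree simply because their concentrations do.

The controls have no scFv, so differing phage yields are the first suspect. A pass level set by the brightest would condemn sound stocks that grew modestly. One set by the dimmest would approve vigorous stocks that had lost binding.

Harsher washing is tempting, but the value of detergent or blocker in these washes is unknown. The change with some support is to wash later. When anti-pVIII meets the whole mixture of beads and free phage, background can be lower and far less dependent on titre. The free phage probably bind the antibody that is in excess, and despite this competition binders can still be identified.

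The facility should titre one control, prepare dilutions from 10^8 to 10^10/mL, and compare its original order with direct addition of anti-pVIII, followed by an hour's shaking at room temperature, a spin and one PBS wash. A verified binder should be included to check for dimming. If direct addition gives the steadier background, it should be used for the archive, with the antibody kept at 1 µg/mL, since adding more could erase the benefit.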